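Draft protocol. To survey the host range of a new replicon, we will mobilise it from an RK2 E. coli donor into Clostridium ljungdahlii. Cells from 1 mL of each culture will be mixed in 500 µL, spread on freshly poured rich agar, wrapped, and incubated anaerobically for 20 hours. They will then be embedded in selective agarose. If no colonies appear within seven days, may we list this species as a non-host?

Comments. A blank result tests replication only if the DNA arrives, and delivery here relies on cells staying attached in standing liquid. Such contacts are probably less durable than those between cells packed together on an absorbent surface, so the experiment may fail before the property of interest is ever tested.

Fresh agar, half a millilitre of suspension and wrapping all keep this mating wet, which depresses transfer into C. ljungdahlii. The small harvest makes a rare event easier still to miss. Empty plates could therefore lead you to exclude a host in which the replicon works perfectly well. For a negative to carry weight, it must come from a dry mating with abundant cells and demonstrated transfer.

1. Age antibiotic-free 1.5% agar plates for two weeks, or hold them unsealed and inverted at 37 °C for one to two days. Make them anaerobic.
2. Harvest about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor per mating.
3. Wash the donor in anaerobic medium, combine the pellets in about 100 µL, and spread.
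4. Incubate unwrapped at 37 °C for 12–20 hours, letting all the liquid disappear.
5. Run a pCB102 control on the same batch of dried plates, and interpret a blank only if that control yields plenty of colonies.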